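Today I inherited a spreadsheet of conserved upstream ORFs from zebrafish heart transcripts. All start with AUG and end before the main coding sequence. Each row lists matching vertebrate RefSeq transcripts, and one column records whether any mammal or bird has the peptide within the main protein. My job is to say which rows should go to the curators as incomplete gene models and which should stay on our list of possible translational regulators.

My first instinct is to sort on that column, but a yes could mean one transcript or nearly all of them. Regulatory uORFs can get spliced onto their main ORFs too. Plants show that a real one can be fused about a quarter of the time across distant lineages, so a chicken fusion does not establish a faulty fish model.

I need proportions. For each row with at least ten transcripts matching both ORFs, I will count those whose uORF match sits inside the largest ORF, in any frame, and divide by the total.

Then I need a yardstick. Plant candidates are set aside at 0.3 or above, but I cannot assume that suits vertebrates. I will first score established vertebrate regulators, including the AMD1 uORF, on the same database release, and make sure my threshold keeps them.

Rows reaching the threshold go for gene model review. Those slightly under it stay as unresolved and worth a reporter assay. Passing proves no function, and one sequence might play both roles in different isoforms.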